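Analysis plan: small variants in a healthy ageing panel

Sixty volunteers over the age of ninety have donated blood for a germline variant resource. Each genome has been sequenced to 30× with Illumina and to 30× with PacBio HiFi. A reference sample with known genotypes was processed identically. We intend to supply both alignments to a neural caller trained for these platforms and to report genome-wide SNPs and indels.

Extra reads can harm accuracy when noisy long reads, especially shallow R9.4.1 Nanopore, contradict adequate short reads at repeat indels. Our long reads are deep, accurate HiFi, so that concern does not apply, and joint calling will proceed as intended.

Since findings on combining platforms are not uniform across labs, routine validation will use the reference sample, kept out of training. The analyst will call it jointly and from each platform, confirming that (1 − joint F1)/(1 − better single-platform F1) is below one for both SNPs and indels.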